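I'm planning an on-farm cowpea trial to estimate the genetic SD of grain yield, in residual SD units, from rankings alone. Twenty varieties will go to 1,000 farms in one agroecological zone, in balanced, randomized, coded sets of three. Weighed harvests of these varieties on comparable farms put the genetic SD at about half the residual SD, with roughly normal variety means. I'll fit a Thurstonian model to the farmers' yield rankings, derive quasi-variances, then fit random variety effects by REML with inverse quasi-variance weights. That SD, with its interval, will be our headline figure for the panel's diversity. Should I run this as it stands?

Rankings discard the yield scale, but a Thurstonian model recovers differences in residual SD units, which is exactly the target. My first concern is the second stage, which treats the variety estimates as roughly normal with known, independent errors. That can fail when comparisons are sparse or some varieties nearly always win. Here each variety appears on 150 farms and each pair meets about 16 times. With a ratio near 0.5, upsets will be common, so runaway estimates are very unlikely. The balanced, well connected design also suits quasi-variances.

How much rests on the weights? I expect standard errors around 0.1, giving a sampling variance near 0.01 against a genetic variance near 0.25. Even a moderate error in that correction would barely move the answer. The weighed harvests also support normal variety effects.

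Next I wonder whether a farmer's ranking behaves like a weighing. Misjudged yields enlarge the residual and lower the ratio, but judgment error with a fifth of the residual variance would lower it by only about 9 percent. Variety by farm interaction enters the residual too, as it would for single weighed plots, and staying in one zone limits it. Neither undermines a figure described as coming from farmers' yield rankings.

The main uncertainty is having only twenty varieties. With 19 degrees of freedom, an estimate of 0.5 would carry a 95 percent interval of roughly 0.37 to 0.74, which a profile likelihood interval should capture well. More farms would hardly narrow it.

I am fairly confident that the method suits this trial. Yes, run it as it stands.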